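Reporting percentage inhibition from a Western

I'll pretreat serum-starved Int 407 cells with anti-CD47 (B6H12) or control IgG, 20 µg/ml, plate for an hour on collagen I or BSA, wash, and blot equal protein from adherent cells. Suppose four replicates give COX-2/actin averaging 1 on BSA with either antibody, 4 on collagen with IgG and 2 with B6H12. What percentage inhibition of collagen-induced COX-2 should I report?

Only adherent cells are blotted, and B6H12 could reduce how many attach to collagen. However, loading equal protein and normalising to actin means that recovering fewer cells would not itself lower the signal, so the result describes COX-2 in the cells that attached.

The BSA baseline is 1 with either antibody, so subtract it from both collagen values. Collagen induces an increase of 3 with IgG and 1 with B6H12, giving (3 − 1)/3. Report about 67% inhibition of collagen-induced COX-2 in adherent cells, with the variation across your four replicates. The 50% drop from 4 to 2 describes total COX-2, including the baseline.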